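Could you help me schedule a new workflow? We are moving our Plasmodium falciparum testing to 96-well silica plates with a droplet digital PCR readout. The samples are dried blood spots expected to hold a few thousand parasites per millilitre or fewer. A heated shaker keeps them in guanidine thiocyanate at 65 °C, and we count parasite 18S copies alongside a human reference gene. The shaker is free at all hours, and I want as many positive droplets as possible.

Most people would load the shaker before going home and take a higher human copy count as proof of better extraction. Yet an overnight soak under these conditions can raise host yield while scarce parasite DNA falls thirtyfold or more. Digital PCR counts only what reaches the eluate, so changing the reader offers no protection.

Set the shaker for one hour, and start only as many plates as you can immediately bind, wash and elute. Keep the remaining spots dry for the next day. Reserve wells on every plate for a blank and a spot with a known low parasite density. If that positive drops out, repeat the plate's negatives regardless of the human counts.

To tune the workflow, process at least three low-density spots per condition and read each in duplicate. With volumes held equal, divide parasite copies under the new condition by parasite copies after one hour. Do not use the human gene to correct for recovery. The evidence is limited to one laboratory, and nobody knows exactly when loss starts, so verify performance on your own plates.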